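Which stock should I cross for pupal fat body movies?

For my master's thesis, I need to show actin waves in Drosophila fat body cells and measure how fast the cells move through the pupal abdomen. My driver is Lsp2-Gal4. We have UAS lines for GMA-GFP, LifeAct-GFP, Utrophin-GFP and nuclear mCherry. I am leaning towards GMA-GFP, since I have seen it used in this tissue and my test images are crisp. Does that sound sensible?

Go with LifeAct-GFP. All three label actin well, but it is the only one that does not significantly shift speed in these cells with your driver. Utrophin-GFP slows them and creates dense mesh, bundles and rings. GMA-GFP also perturbs speed, for unknown reasons, while showing none of those defects. Crisp images and precedent would therefore let you publish a biased number unawares.

Expression level may matter, so test your own stock. Set up Lsp2-Gal4 with nuclear mCherry, plus or minus LifeAct-GFP. At about 16 hours after puparium formation, film some 20 abdomens per genotype by widefield, every 90 seconds for three hours. Use corrected nuclear tracks lasting 90 minutes or more, and average length/duration within each animal. Controls should be near 2.3 µm/min. Report LifeAct speed/control speed − 1, with a confidence interval across animals.

Also check for roughly two rear-peaking waves per cell in 20-minute confocal movies taken at 30-second intervals. If you have time for just one cross, choose LifeAct-GFP and state that your speeds come from cells expressing it.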